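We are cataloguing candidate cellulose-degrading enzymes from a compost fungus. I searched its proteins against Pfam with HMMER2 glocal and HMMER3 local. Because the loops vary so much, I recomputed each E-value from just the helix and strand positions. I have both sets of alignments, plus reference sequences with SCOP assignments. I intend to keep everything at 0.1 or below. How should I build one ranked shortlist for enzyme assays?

Replace 0.1 with a separate cutoff for each program before ranking anything. After this rescoring, expect it to admit roughly half of HMMER2's reported wrong hits and about four fifths of HMMER3's.

1. Map each reference superfamily to all its Pfam models. Search the references with your production settings, and label hits to other models as negatives.
2. Rescore those hits exactly as you did the fungal ones.
3. For each program, calculate FPR(t) = reported negatives with fold-critical E ≤ t, divided by all reported negatives. Choose t for a common target, such as 1%, and record the counts too.
4. Pair fungal hits to the same model that overlap by at least 90%, then apply the cutoffs.
5. Rank by (1 − FPR) × model coverage, averaged over both programs, with zero for a missing hit. This pushes fragments down your shortlist.

HMMER3's cutoff will probably be 100 to 1,000 times smaller. The evidence for that range is limited, so check error rates and sensitivity on held-out superfamilies before committing to assays.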